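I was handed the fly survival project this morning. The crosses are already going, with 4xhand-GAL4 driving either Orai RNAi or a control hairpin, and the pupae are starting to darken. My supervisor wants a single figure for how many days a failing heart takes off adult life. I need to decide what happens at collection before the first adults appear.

My driver also reaches the wing hearts, which is probably why Orai knockdown with it spoils wings. If those flies get stuck and die, I will blame the heart, and the control hairpin won't warn me. My figure could come out around two and a half times too big, though the evidence is slim. So I'll snip both wings off all flies, controls too, on the day they emerge, and subtract the knockdown median lifespan from the control median. Winged siblings will show me the inflation, and wing-sparing tinC-GAL4 will provide my cross-check.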